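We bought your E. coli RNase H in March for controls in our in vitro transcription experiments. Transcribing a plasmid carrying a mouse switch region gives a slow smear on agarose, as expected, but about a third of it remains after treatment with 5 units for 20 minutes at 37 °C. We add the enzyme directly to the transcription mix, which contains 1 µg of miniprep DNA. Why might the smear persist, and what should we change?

Most likely the polymerase is still active, making new R-loops while RNase H removes the old ones. Stop transcription first by heating at 70 °C for 10 minutes or, better, by purifying the DNA. Then digest in RNase H buffer with 5 units for 30 minutes at 37 °C. Avoid carrying over EDTA, because the enzyme needs magnesium.

The next possibility is that some of the smear is free or tangled G-rich RNA, which stains but is not an RNase H substrate. Treat both samples with RNase T1, or with RNase A in at least 0.3 M NaCl, since RNase A also attacks hybrids in low salt. Remove that salt before adding RNase H. Bound polymerase can also slow the plasmid, which SDS and proteinase K before loading will fix.

To distinguish these on one gel, split a reaction four ways: your current treatment, RNase H after heat inactivation, the same plus T1, and the same plus T1 and proteinase K. Run untranscribed plasmid alongside so that nicked circles and dimers from the miniprep are not counted as smear.

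If nothing clears it, test the enzyme on an annealed RNA/DNA hybrid. Replace the tube if that survives. If it is digested, try 10 units for an hour on freshly prepared, mostly supercoiled plasmid.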